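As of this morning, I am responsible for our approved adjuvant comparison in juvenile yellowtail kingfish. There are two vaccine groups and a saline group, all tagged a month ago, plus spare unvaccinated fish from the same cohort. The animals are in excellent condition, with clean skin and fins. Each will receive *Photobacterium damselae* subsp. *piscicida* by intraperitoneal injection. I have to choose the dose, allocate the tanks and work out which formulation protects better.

My first question is whether the bacteria can get in. When intact kingfish are bathed briefly, this organism appears to cross skin and mucus poorly, and mortality stays low and erratic even at high concentrations. That route calls for a small tail cut under anesthesia. Our needle delivers the dose directly into the body cavity, however, so a cut would add nothing. Injection gives dose-dependent mortality, and ordinary titration is the right approach.

1. I will check that our approval covers a pilot and specifies humane endpoints.
2. About three weeks ahead, I will inject spare fish with tenfold dilutions, using about 20 fish per dose across two tanks. As few as ten or so cells can kill by this route, so the series must reach that low.
3. I will confirm that mortality climbs with dose in both tanks and pick the dose giving roughly 60–80%.
4. On challenge day, an operator blinded to group will anesthetize the fish and inject equal volumes, taking the groups in mixed order. A plate count will verify the dose.
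5. I will put equal numbers from each group in every tank at about 22°C. Transmission between tankmates appears minor, and mixing stops tank differences from looking like adjuvant effects. Fish injected with sterile diluent, kept in both shared and separate water, will help distinguish spread from handling losses.
6. I will log accidental injuries, inspect the fish at least twice daily, and euthanize moribund animals, counting them as deaths. These fish and the survivors will be tested by kidney culture and PCR.
7. For each formulation, I will calculate relative percent survival as 100 × (1 − vaccinated mortality/control mortality), then compare formulations with confidence intervals that account for tank.

The conclusion will apply to protection after injection, since this route does not test defenses at the skin.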